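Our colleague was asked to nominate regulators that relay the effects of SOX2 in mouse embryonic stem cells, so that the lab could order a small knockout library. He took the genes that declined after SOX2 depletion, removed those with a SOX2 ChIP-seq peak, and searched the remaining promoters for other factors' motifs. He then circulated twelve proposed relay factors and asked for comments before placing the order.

The subtraction needs revisiting, because some remaining genes may need no relay. Conventional ChIP can overlook SOX2 sites, mainly in closed chromatin, although their function is largely untested. He should compare accessibility at independently mapped sites that his data detect and miss. A second strong ChIP dataset may restore many, but absence from both leaves binding possible. Declining genes with proximal SOX2 motifs should remain candidate direct targets until examined without antibodies or crosslinking, for instance through UV damage footprints. He should rerun the search on genes lacking both peak and motif.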